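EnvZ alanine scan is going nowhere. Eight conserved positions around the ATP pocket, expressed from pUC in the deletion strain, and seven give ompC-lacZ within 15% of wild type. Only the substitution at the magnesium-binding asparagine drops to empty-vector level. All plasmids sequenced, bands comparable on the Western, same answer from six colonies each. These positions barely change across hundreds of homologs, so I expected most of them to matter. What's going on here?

My best bet is that the reporter is hiding real defects. A weak kinase can still make enough OmpR-P to saturate ompC, and overexpression from pUC probably makes this worse. Only an essentially dead enzyme would stand out, as your asparagine mutant does. Comparable Western bands and more colonies can't exclude this, so treat the seven as unresolved.

To settle it, purify the cytoplasmic domains, including wild type and an H243A negative control, and measure autophosphorylation with gamma-32P ATP. Compare initial rates per amount of protein in triplicate, since late endpoints also hide defects. A clearly slower mutant marks a residue that matters for catalysis, whatever lacZ says. Cover roughly 10 µM to 1 mM ATP, because millimolar cellular ATP can mask a substantial loss of affinity.

Lowering expression may expose defects, though weak mutants could still look normal. Move wild type, the asparagine mutant and two or three others to a pSC101 vector with the native promoter or weak induction. Match expression to chromosomal EnvZ by Western, and check that wild type restores normal osmoregulation. If differences appear, move the rest, ideally into the chromosome.

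EnvZ is also both kinase and phosphatase, so mutations weakening both can leave OmpR-P little changed. Compare mid-log cultures in low-osmolarity medium with and without 15% sucrose, and add ompF, which responds at lower OmpR-P. You can try this now with your existing plasmids.

If some mutants look normal in vitro too, conservation can reflect fitness costs too small for your assays to detect.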